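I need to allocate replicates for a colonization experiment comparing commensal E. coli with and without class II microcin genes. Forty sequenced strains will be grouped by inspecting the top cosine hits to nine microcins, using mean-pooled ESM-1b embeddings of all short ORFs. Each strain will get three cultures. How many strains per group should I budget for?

My group labels will come from a search that scores only vector direction. If such a score systematically misses real matches, positives end up among the controls, and replication just repeats the misclassification.

Cosine can overlook a microcin in a whole genome across all queries, perhaps because vector length matters. My "without" group could then contain carriers, shrinking any real difference and undermining the power calculation.

So the labels come before the budget. I'll rank by Manhattan distance on unscaled vectors, or Euclidean on the same, and inspect those hits. Since the benefit isn't consistent across labs, I'll check that known microcins retrieve each other in the top five against full genomes, with self-matches excluded. Once that passes, I'll assign the groups and calculate strain numbers, admitting no strain to the controls on an empty cosine result alone.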